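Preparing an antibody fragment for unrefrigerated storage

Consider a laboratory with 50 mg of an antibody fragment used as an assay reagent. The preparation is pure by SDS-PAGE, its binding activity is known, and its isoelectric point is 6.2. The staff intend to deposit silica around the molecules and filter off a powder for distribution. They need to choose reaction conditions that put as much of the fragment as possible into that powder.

The decisive choice is the buffer. The conventional 50 mM Tris at pH 7 serves proteins with isoelectric points near 9. Acidic and near-neutral proteins may yield essentially no filterable material in it, even when joined to a basic domain. Magnesium chloride is a deceptive remedy, as it can promote precipitation without capturing most of the protein.

For this fragment, begin with 50 mM glycine at pH 7.4, excluding Tris and additives. Near-complete capture is possible, although the pH needs monitoring in so weak a buffer. The mechanism is unproven, experience is limited, and some near-neutral proteins do succeed in Tris, so a pilot is essential.

Prepare 1 mL samples at 1 mg/mL in glycine, Tris, and Tris supplemented with 20 mM calcium chloride, together with blanks lacking protein. Introduce prehydrolysed tetraethyl orthosilicate at 1:50. After one hour, sediment at 14,500 × g, wash with water and assay the liquids.

Capture = 1 − (protein mass in supernatant and wash)/(input mass).

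Carry the highest-scoring condition forward. Recover the solid on a 0.7 μm glass-fibre filter, test the filtrate for losses, then wash and dry for 24–48 hours.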